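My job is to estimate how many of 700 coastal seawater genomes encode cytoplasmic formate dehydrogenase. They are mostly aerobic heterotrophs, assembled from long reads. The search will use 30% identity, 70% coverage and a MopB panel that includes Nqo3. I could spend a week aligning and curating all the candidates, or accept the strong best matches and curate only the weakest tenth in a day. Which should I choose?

The shortcut assumes that wrong answers collect at the bottom of the score list. That needn't hold when function turns on one residue. A protein can lose it and still match well along the rest of its length, so sorting by score won't sort by activity.

Many of these aerobes will have complex I. Its Nqo3/NuoG subunit has both the MopB fold and the N-terminal iron-sulfur domains of the enzyme I want, and a substantial share of my hits could be NuoG in spite of the Nqo3 references. I would tidy the weakest tenth and still overstate the community's capacity.

So I'll take the week, because the ligand check is required for every candidate. I'll translate from the DNA so that selenocysteine isn't mistaken for a stop, align with characterized members of both families, and fix the metal-ligand column from a known structure. Cysteine or selenocysteine means keep, a clear absence means exclude, and a fragment or doubtful alignment stays unresolved. After comparing those calls with a tree and neighbouring genes, I'll report carriers out of 700, with and without unresolved sequences, and the fraction of hits I discarded.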